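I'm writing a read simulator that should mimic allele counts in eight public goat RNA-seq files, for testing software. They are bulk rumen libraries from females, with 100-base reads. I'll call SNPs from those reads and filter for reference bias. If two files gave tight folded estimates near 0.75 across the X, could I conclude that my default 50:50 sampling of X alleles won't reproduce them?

A ratio like this has more than one source, which invites crediting the wrong one, much as a score for learning to ignore distractions partly reflects how distractible someone is. Some public goat samples are imbalanced on autosomes too, so reading their X ratios as cell fractions would exaggerate skewed inactivation.

That error requires a claim about cells, however, and yours concerns only the counts in the files. Those two libraries might well be imbalanced throughout the genome. Their X alleles would still depart from 50:50, and your default would still fail to mimic them. So yes, draw that conclusion, and set each file's simulated X ratio from its fitted value.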